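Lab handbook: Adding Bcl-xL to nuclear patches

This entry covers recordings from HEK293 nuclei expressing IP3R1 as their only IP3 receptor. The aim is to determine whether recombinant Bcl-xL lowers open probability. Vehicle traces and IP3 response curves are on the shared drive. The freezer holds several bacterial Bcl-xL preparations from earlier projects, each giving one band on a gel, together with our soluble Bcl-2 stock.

1. Select Bcl-xL spanning residues 1–233. Removing its membrane anchor can abolish inhibition, even though purified Bcl-2 tolerates the equivalent deletion.

2. Measure each batch's intact mass. Bacteria can trim the C-terminus while leaving a convincing band and an N-terminal tag. Replace trimmed batches, for example with protein from inclusion bodies.

3. Test 8–500 nM protein on dye-filled liposomes with 100 nM Bax and 20 nM Bim, dividing release by that without Bcl-xL. Look for half-inhibition in the low tens of nanomolar. Thermal stability is no substitute, since losing the tail can raise it while weakening activity.

4. Record at submaximal IP3, usually 1 µM, because strong stimulation masks inhibition. Also try 100 nM, as sensitization remains disputed.

5. Apply 0.1, 0.3 and 1 µM protein, with vehicle and anchorless Bcl-2 as controls. Include anchorless Bcl-xL to verify the anchor requirement here, since it rests on few recordings.

6. Check specificity with full-length K87D, which should leave opening near baseline. First confirm that it still protects liposomes, because this mutant is less stable and less potent.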